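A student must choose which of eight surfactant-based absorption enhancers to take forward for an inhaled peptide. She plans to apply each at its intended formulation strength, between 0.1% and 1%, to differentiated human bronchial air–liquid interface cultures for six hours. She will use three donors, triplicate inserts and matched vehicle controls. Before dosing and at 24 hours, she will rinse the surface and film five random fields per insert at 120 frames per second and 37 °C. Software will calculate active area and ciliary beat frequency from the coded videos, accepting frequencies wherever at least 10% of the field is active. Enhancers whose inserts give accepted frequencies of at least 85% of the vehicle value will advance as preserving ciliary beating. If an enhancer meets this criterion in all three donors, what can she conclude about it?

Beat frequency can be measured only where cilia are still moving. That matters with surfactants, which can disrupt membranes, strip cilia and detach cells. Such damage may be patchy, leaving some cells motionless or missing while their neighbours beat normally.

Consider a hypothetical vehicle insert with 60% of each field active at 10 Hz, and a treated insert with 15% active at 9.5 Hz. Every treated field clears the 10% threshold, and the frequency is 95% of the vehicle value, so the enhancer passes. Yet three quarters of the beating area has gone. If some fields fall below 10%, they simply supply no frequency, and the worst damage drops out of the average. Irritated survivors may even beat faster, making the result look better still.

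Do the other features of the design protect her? Random fields, coding and three donors guard against observer bias and chance, but none tells her whether the movement comes from living epithelium. Six hours in surfactant at these strengths could kill much of an insert, and a dead insert need not be optically still. Fragments or shed cells moving in the surface liquid might be scored as beating. Since the same pixel changes supply both frequency and active area, one number cannot vouch for the other, even with a stricter threshold.

She should therefore establish survival first, using a viability assay on each filmed insert, supported by lactate dehydrogenase release into the basal medium. Where these show extensive death, she should record the enhancer as cytotoxic and set both video readings aside. Where the tissue survives, she can compare frequency with vehicle and count active area in every field to capture patchy loss. Until then, she cannot conclude that an enhancer passing in all three donors preserves ciliary beating, because it might have largely destroyed the cultures.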